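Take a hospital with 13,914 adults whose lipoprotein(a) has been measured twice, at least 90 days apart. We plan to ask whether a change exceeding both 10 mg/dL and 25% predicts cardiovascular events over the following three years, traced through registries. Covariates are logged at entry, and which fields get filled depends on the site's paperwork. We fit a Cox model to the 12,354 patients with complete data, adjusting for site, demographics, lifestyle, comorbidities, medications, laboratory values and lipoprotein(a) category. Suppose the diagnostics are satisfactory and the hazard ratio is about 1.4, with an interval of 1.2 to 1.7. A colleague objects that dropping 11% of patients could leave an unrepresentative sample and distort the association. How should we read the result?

Your colleague's concern turns on what removed those 1,560 patients. Complete-case analysis distorts a hazard ratio when inclusion depends on the outcome beyond what the model's covariates explain. Here the filter is site paperwork, completed before any events, and site is in your model. Registry tracing does not depend on those fields either. The exclusions therefore change the mix of sites and cost some precision, but have little route to creating an association. As a rough calculation, cancelling a ratio of 1.4 in 89% of patients would require a ratio below 0.1 in the rest, which is implausible.

The assay could also contribute, since imprecision or a change of calibration can look like biological change. Requiring both 10 mg/dL and 25% screens out most ordinary analytical noise, and misclassification unrelated to prognosis would tend to weaken the association.

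I would read the result as it stands. Patients with a large change have about a 40% higher adjusted hazard of cardiovascular events over three years, with roughly 20% to 70% compatible with the data. Report the exclusions by site, and describe this as a prognostic association, since it does not show that the change itself causes events.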